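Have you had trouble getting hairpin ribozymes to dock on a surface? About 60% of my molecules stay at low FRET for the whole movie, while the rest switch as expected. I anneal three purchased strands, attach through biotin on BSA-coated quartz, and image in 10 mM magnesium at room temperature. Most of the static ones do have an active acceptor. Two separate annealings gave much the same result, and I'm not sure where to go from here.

A non-docking fraction is common with hairpin ribozymes, but 60% is high. My best bet is incomplete complexes, usually missing the substrate strand. The normal switchers suggest your buffer is fine, and an active acceptor only vouches for the strands needed to hold that dye on the surface.

If your substrate is a separate, unlabeled strand, flow in 200 nM to 1 µM in imaging buffer, wait ten minutes, and recount. If static molecules start switching, keep it in the buffer. Check that it's noncleavable too, typically with a 2'-O-methyl at A-1, because otherwise it can be cut and its products lost before you image. If another strand could be missing unnoticed, reanneal with a fivefold excess of it.

Next I'd suspect a chemically defective strand, which would also explain the matching annealings. Truncations or incomplete 2' deprotection can allow pairing but prevent docking. Check each strand by denaturing PAGE and mass spectrometry, then repurify or replace any bad one.

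Misfolding comes third. Anneal at about 1 µM without magnesium, heating to 80 °C for two minutes and cooling slowly, then add magnesium and hold at 37 °C for 15 minutes. Keep the biotinylated strand limiting so that excess partners wash away. Surface sticking is less likely, since this ribozyme generally behaves on BSA, but PEG passivation is the fix.

The most informative single experiment is a native gel with 10 mM magnesium in the gel and running buffer, with your full mix beside each two-strand combination. A band matching a partial mix means incomplete assembly, while extra bands suggest misfolds or multimers. If it looks clean, try a single-turnover assay in solution with cleavable substrate. Mostly complete cleavage points to the surface, and a low plateau points to the RNA.

If the static fraction persists, gel-purify the assembled complex. Analyzing only the switchers is also defensible, provided you report the excluded fraction and your criterion.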